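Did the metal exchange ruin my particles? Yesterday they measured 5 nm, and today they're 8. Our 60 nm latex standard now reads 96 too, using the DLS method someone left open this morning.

Your particles are probably fine. Both readings rose by exactly 1.6 times, which points to the DLS method, and correcting by that factor puts yours back at 5 nm.

1. Compare the method with yesterday's, starting with viscosity. Water at 25 °C should be 0.89 mPa·s, and an entry near 0.55, as for methanol or water at 50 °C, would give this error.

2. Check the temperature, dispersant refractive index (1.33 for water) and scattering angle.

3. Reload your own method, equilibrate for a few minutes, and rerun the latex, then your particles. You can often recalculate today's saved measurements too.

If the latex still reads high, try a fresh dilution in a clean cuvette, then have the instrument checked before trusting any sizes.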